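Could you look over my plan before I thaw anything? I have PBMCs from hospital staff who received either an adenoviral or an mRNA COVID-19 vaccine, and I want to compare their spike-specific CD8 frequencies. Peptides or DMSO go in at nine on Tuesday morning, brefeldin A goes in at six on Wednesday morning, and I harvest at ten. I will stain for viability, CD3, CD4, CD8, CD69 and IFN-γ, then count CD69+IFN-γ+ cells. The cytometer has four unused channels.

Your cells will spend 21 hours with peptide before secretion is blocked. That gives IFN-γ from spike-specific T cells time to activate MAIT, γδ and NK cells, which may be the majority of producers by harvest. They will be CD69+, and they will stay quiet in DMSO, so both your safeguards will pass them as specific. Because MAIT cells are mostly CD8+ and their numbers differ between people, they could distort your vaccine comparison.

The simplest change is to harvest at five on Tuesday afternoon, moving brefeldin A forward accordingly. If you keep your timetable, do this:

1. Put TCRγδ, Vα7.2 and CD161 in three of the spare channels.
2. Take live, single CD3+ lymphocytes, leaving NK cells behind.
3. Gate out γδ cells, then cells that are both Vα7.2+ and CD161-high. Either marker alone would cost you conventional cells.
4. Calculate responders as a percentage of the remaining CD8 cells, and subtract DMSO treated the same way.

Before comparing vaccines, confirm that each person's MAIT frequency is similar in both wells. A drop with peptide suggests that some have dimmed their markers and slipped through.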